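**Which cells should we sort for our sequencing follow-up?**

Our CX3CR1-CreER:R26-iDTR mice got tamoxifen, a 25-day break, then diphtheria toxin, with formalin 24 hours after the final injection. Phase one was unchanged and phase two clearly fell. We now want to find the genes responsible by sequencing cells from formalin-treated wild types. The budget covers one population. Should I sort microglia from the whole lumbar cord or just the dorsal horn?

**Best answer:** Scores collected at 24 hours probably come from mice missing both microglia and dorsal root ganglion macrophages. The break after tamoxifen protects neither, so you could end up sequencing the wrong population. An unchanged first phase doesn't settle it, as losing macrophages can give that pattern too.

Before sorting, repeat with formalin three days after the final injection, once ganglion macrophages have rebounded but spinal microglia haven't. That window is thinly documented, so confirm it by staining those animals' cord, ganglia and paw skin. Commit to microglia if the deficit persists with peripheral counts normal.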